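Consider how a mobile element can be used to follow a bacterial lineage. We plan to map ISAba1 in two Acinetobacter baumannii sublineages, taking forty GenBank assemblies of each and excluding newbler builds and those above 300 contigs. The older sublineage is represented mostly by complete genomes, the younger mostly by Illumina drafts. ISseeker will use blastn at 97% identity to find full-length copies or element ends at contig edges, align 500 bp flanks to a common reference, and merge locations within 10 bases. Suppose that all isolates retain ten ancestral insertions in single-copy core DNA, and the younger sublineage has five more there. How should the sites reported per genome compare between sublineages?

The younger sublineage should show about fifteen core sites per genome and the older about ten, with the ten ancestral sites shared and five specific to the younger group.

The difference in assembly quality deserves a moment's thought. ISAba1 is roughly 1.2 kb long and present in several nearly identical copies, so Illumina assemblies usually break at it. A search that required intact elements would undercount the drafts and could even make the younger sublineage appear to have fewer insertions.

This search, however, also accepts element ends at contig edges. A contig typically runs through the unique flanking DNA and a short way into the element before it stops, preserving the junction needed to locate the insertion. Because all fifteen sites lie in single-copy core DNA, their 500 bp flanks should map unambiguously to the reference, and either flank can reveal a site. Excluding badly fragmented assemblies further limits the number of flanks too short to use.

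Nor should the breaks double the count. The left and right flanks of an ISAba1 insertion map about 9 bases apart, reflecting its target-site duplication, so the 10-base window merges them into one location.

An occasional draft may miss a site, but to erase the difference the drafts would have to lose both junctions at a third of their insertions. The excess of about five sites per genome should be clear.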